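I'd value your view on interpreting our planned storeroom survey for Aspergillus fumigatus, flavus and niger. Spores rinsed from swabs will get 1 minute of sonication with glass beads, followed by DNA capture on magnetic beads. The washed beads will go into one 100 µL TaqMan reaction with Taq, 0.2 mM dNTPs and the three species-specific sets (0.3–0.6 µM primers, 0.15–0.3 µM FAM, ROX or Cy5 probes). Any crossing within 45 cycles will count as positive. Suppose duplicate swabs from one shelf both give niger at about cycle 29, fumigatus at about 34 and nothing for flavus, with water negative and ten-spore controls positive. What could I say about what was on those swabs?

Each TaqMan probe reports only its own target, and each cycle roughly doubles that target, so a five-cycle gap means about thirty times less starting DNA if efficiencies are similar. A single copy typically crosses somewhere around cycle 38 to 40. Very roughly, then, you have a thousand niger copies and a few tens of fumigatus copies.

The three amplifications share Taq and nucleotides, so I'd ask whether niger could have hidden some flavus. For that, it would have to exhaust the reaction well before flavus became visible. You have 80 nmol of nucleotides in total and at most 60 pmol of each primer. Assuming a product of about 100 base pairs, niger would run out of primers after using roughly 12 nmol, leaving plenty. Accumulated product can also tie up Taq, which would worry me if niger crossed at cycle 15 or 20. Crossing at 29, it won't level off until the middle or late thirties, when even a few spores' worth of flavus would be near threshold, with several cycles to spare. Fumigatus coming up five cycles behind niger in both swabs also shows that a minority target can amplify in this mixture. So I'd take the flavus result at face value.

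The clean water argues against reagent contamination, the ten-spore controls show that small inputs are detectable, and the duplicates agree at cycles comfortably ahead of your cutoff.

You can say that both swabs carried A. niger and A. fumigatus DNA, and that A. flavus was not detected by an assay that picked up ten-spore controls. The niger target was more abundant, by something like thirtyfold, although that isn't an exact spore ratio because lysis and target copy number can differ between species. I'd word it as DNA detected, since living and dead spores both count.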